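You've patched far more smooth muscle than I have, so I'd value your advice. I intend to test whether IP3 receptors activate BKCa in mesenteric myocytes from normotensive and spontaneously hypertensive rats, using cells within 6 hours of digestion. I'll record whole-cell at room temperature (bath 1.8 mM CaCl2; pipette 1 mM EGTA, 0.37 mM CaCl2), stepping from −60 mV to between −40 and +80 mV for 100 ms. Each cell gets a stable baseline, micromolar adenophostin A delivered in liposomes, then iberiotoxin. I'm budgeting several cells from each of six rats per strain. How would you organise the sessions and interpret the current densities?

My first thought is whether the EGTA could swallow the calcium signal you want. Your mixture gives roughly 100 nM free calcium at pH 7.2, with about 0.6 mM EGTA unoccupied. EGTA binds slowly, though, so calcium can travel a few hundred nanometres before capture. Channels close to IP3 receptors should still see it, and I'd keep that solution.

Cells change over six hours, so I'd alternate strains across days, use identical digestions and match recording times. After break-in, allow about five minutes for dialysis, then take baseline, adenophostin and iberiotoxin families at fixed intervals. Give some cells empty liposomes on the same schedule to measure drift. Watch series resistance, since 2 nA through an uncompensated 5 MΩ costs you 10 mV.

For each cell, average the current late in the step, subtract the iberiotoxin-resistant component and divide by capacitance, which allows for hypertensive cells being larger. Baselines may differ between strains, so report both the added pA/pF and the fold change at a preselected voltage, alongside the full curves. Average within rats or use a mixed model, because your n is six per strain.

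I'd go ahead on that basis. An adenophostin-induced rise that exceeds drift and is removed by iberiotoxin supports activation of BKCa by IP3 receptors, and a strain-by-treatment interaction tells you whether that response differs in the hypertensive rats.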